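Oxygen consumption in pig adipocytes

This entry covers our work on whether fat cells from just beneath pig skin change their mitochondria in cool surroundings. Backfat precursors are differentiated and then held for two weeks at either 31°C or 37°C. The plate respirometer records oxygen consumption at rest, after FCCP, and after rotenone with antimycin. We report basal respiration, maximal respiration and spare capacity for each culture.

These cultures have lived at different temperatures, so a standard 37°C run warms only one of them. In cool-adapted mouse adipocytes, that warming can conceal a raised maximum while leaving the basal increase visible. Pig cells need their own check.

1. Run both cultures together at 31°C and, using parallel wells, at 37°C. This matters most, because matching maxima at 37°C cannot establish matching capacity.
2. Before reading, allow about 90 minutes without CO2 for equilibration at the run temperature.
3. Titrate FCCP from a starting point of 1 µM in all four conditions, since a poor dose understates the peak.
4. Subtract each well's rotenone/antimycin rate from its resting and peak rates, because background can differ between cultures. Spare capacity is corrected peak minus corrected resting rate.
5. Normalize to DNA, because cell numbers drift.
6. Compare cultures within each run temperature, and test the culture-by-assay temperature interaction for each parameter. A higher maximum at 31°C that fades at 37°C indicates masking.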